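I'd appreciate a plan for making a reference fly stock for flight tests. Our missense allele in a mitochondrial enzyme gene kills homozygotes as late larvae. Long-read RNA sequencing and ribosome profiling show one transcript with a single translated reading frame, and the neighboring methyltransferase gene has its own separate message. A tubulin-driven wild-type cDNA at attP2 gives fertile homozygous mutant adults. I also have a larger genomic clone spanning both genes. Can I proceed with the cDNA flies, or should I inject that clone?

Your cDNA flies are the right starting point. Restoring a neighbor matters when two proteins are translated from the same RNA, because a mutation assigned to one can deplete both and leave rescued animals alive but unwell. Your transcript makes one protein, and the methyltransferase comes from a different message. That route to a second deficit is absent, so there is no reason to inject the larger clone on its account.

Carry on with ordinary validation. Backcross the mutation and transgene into your reference background to remove unrelated variants, then confirm both by genotyping. Keep the tubulin promoter, since it already rescues. Compare the number of rescued adults with the Mendelian expectation, and record wing and body defects in all of them before selecting flies for testing.

Measure flight alongside background-matched wild type of the same age and sex, using several independent crosses. Include wild-type flies with zero, one and two copies of the cDNA, matched for the attP2 site, to reveal dosage effects. If survival, morphology and flight match the controls, adopt the stock.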